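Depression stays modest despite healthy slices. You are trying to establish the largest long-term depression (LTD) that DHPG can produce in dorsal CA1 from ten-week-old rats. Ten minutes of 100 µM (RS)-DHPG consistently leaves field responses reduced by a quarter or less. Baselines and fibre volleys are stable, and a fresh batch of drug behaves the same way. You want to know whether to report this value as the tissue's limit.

Dorsal LTD has an EC50 of roughly 120 µM, so your treatment reaches only about half the maximum. Doubling the concentration will not reveal the plateau either.

Dissolve about 3.7 mg in 20 ml of saline to make 1 mM, check the pH, and apply it for ten minutes. Treat other slices with 3 mM. Report a limit only if both give similar LTD 40 minutes later. Evidence at these concentrations is thin and selectivity is unverified, so make sure volleys remain unchanged and combined mGlu1 and mGlu5 antagonists prevent the depression.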